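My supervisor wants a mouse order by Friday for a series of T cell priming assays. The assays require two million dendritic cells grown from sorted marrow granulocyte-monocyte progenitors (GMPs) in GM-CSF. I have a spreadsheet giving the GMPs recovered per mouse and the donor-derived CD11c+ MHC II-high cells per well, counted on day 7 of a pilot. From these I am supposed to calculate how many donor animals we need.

Counts like these arise when someone applies the standard one-week harvest, which fits monocyte-dendritic cell progenitors, to GMPs. GMP-derived dendritic cells, mostly CD32b-positive, peak after week two, so this spreadsheet would make me order too many mice. I will budget for three-week cultures and postpone the main order. Since that timing rests on one laboratory's work, I will count fed wells on days 14, 17 and 21. Mice needed then equals two million ÷ (peak dendritic cells per seeded GMP × GMPs per mouse × sort recovery), rounded up.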